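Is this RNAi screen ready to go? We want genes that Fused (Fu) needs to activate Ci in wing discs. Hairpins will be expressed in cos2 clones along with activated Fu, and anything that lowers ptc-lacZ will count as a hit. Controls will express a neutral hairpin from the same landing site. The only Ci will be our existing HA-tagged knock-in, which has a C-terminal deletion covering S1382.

Best answer: People will ask about GAL4 dilution, but your neutral hairpin matches the number of UAS transgenes.

My concern is that you're screening for loss of a stimulation that may not exist in the starting strain. An input that activates a complete target needn't activate a trimmed one once another regulator is gone, and hits are interpreted according to that assumed direction.

Your Ci is missing a Fu site and your clones are missing Cos2. Knocking down something that Fu needs could therefore leave the reporter unchanged or raise it. You'd discard the genes you want and collect ones that support Fu-independent activity.

In the absence of Cos2, activated Fu strongly stimulates Ci with all its sites, but fails to stimulate, and often inhibits, variants lacking a cluster. A good response with Cos2 present doesn't guarantee otherwise. The evidence is limited and the mechanism unknown. Switch to a knock-in with intact Fu sites, and confirm before screening that Fu roughly doubles ptc-lacZ in cos2 clones. If you must keep this allele, use smo clones that retain Cos2, and first verify a rise against matching clones without Fu.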